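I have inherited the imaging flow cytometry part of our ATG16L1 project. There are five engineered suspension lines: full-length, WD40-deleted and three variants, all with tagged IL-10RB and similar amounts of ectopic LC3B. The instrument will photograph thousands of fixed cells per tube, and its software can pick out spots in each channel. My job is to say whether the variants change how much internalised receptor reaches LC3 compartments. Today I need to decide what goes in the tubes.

Most people would add IL-10 and trust the large cell count. But each cell is still one snapshot, and if the encounter is fleeting, I will mostly measure background very precisely.

I need bafilomycin A1 first, which probably prolongs the encounter. I hesitated because it blocks WD40-dependent, V-ATPase-driven lipidation, yet for IL-10RB it uncovers the WD40 dependence.

I'll try 100 nM for 90 minutes in complete medium, surface-label on ice, and warm with 50 ng/ml IL-10 for 30 minutes, keeping drug in throughout. Then I'll fix in 100% methanol at −20°C for five minutes and stain LC3.

Per cell, I want LC3-positive receptor spots over all receptor spots, plus that total, which WD40 loss also lowers. A drug-only tube and shifted images will help me judge background from accumulated autophagosomes.

Evidence is slim and my instrument's resolution is modest, so I'll first seek the shortest exposure that separates my controls. Only if they separate will I calculate (variant − deletion)/(full-length − deletion).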